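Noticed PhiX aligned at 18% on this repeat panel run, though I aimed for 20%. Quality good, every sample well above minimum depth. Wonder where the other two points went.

Most likely into ordinary quantification and pipetting error. Getting 18% from a nominal 20% only takes about 14% more library relative to PhiX than I calculated, and the two needn't cluster equally well anyway. With good quality and every sample above minimum depth, the PhiX did its job. I'll log 18%, keep the same recipe and get on with the analysis.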